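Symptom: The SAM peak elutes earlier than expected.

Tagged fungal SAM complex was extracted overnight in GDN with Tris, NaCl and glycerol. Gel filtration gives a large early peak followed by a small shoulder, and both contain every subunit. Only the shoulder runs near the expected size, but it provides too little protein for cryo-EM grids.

The early peak probably contains dimers formed after extraction, so tighter pooling only sacrifices yield. Start again from membranes, with 200 mM arginine in the solubilization, wash and elution buffers, and recheck their pH. Leave it out of gel filtration. Do not count on rescuing the old batch. Run both preparations, after concentration, on blue-native PAGE and look for a partial shift toward monomers. To find alternative additives, follow unfolding and aggregation during heating, then confirm on native gels that candidates limit pairing when present from extraction.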